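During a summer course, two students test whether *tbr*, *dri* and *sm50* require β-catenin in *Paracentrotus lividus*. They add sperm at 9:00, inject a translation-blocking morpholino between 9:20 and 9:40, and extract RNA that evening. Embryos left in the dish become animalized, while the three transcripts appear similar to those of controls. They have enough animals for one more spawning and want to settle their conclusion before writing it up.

Inject the next batch of eggs before fertilizing them.

**Question 1. Why does the order matter so much?**

Fertilization launches rapid β-catenin synthesis, and the morpholino only prevents further production. By 9:20, the embryos had probably made enough to activate skeletogenic genes at about control qPCR levels. These genes do require β-catenin, and blocking translation from the outset should abolish their expression.

**Question 2. Why was animalization insufficient proof of a complete knockdown?**

Endoderm and non-skeletogenic mesoderm need hours of production, so they fail under either schedule. The embryos look similar whether or not the micromeres received their early supply.

**Question 3. What should the repeat include, and how should it be read?**

The students should compare egg-injected, zygote-injected and untreated siblings at about 10 and 15 hours. A greater than twofold fall in *foxA* and *gcm* confirms morpholino activity. Skeletogenic loss only in the egg-injected group demonstrates dependence with a short production requirement. Because the timing comes from limited photorelease data and qPCR can miss defects, they should also stain for *tbr*, expecting fewer, patchy cells after the later block.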